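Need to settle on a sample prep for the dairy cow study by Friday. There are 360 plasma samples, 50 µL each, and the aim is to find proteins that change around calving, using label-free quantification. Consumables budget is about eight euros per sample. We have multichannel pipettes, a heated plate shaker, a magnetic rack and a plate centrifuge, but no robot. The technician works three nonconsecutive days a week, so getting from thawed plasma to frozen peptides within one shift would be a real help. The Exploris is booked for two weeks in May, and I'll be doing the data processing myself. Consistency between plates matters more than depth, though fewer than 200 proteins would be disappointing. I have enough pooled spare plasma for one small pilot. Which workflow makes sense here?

I'd use plate-based SP3 on undepleted plasma, which fits your budget and one shift.

1. Randomize cows across five plates, keeping each cow's samples together, with four pooled controls and a blank per plate.
2. Dilute plasma tenfold. Heat 5 µL with 25 µL of 1% SDS, 100 mM Tris pH 8.5, 10 mM TCEP and 40 mM chloroacetamide (95 °C, 10 minutes).
3. Bind to 350 µg beads in 70% acetonitrile, then wash three times with 80% ethanol.
4. Digest with 1 µg trypsin/Lys-C in ammonium bicarbonate (37 °C, four hours), remove beads, acidify and freeze.
5. Run DIA at 40 injections daily, taking about eleven days.

Pilot eight replicates on each of two days, aiming for over 200 proteins and median CVs below 20%. If bead handling proves inconsistent, use in-solution deoxycholate digestion. Buy one enzyme lot.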